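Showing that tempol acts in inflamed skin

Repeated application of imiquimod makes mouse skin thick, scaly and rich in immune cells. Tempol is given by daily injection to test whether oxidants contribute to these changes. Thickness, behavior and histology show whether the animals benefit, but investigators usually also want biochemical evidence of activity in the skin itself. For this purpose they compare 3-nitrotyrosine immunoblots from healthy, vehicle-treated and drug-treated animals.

The outcome depends above all on the time between the last injection and tissue collection, which should be about 30 minutes. By then, an intraperitoneal dose of 200 mg/kg has lowered the signal. By 24 hours, it is back at diseased levels, even though daily treatment improves the pathology. The customary next-day necropsy can therefore miss virtually the entire effect. Nitrated proteins may turn over quickly and be replenished by ongoing inflammation, but this has not been tested.

Begin by deciding how to supply the timed dose. One option is an extra injection on the endpoint day, given after thickness has been recorded. The other is a separate cohort collected after its final regular dose, which is preferable whenever acute dosing could alter other measurements.

Next, write a timetable for each mouse, vehicle controls included. If dissection takes ten minutes, inject at 9:00, 9:10 and 9:20, and euthanize at 9:30, 9:40 and 9:50. Hold the time since the last cream constant, and snap-freeze the skin as soon as it is removed. To examine persistence, include further drug and vehicle groups at 24 hours.

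Homogenize the samples in 2% SDS buffer supplemented with protease inhibitors, and separate about 50 µg of protein. The modification occurs on many proteins, so calculate whole-lane intensity divided by GAPDH intensity.

Diseased vehicle skin must first read higher than healthy skin. If it does, compare drug with vehicle at each interval and name that interval in the result. A decrease confined to the early samples indicates transient suppression. It fits a fall in peroxynitrite without identifying the agent responsible. Protein carbonyls and 4-hydroxynonenal adducts are not dependable replacements in this model.

Treat half an hour as a starting point, because the evidence is limited to male mice and leaves the peak and duration undefined. When changing drug, dose or tissue, first try early, intermediate and pre-dose collections.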